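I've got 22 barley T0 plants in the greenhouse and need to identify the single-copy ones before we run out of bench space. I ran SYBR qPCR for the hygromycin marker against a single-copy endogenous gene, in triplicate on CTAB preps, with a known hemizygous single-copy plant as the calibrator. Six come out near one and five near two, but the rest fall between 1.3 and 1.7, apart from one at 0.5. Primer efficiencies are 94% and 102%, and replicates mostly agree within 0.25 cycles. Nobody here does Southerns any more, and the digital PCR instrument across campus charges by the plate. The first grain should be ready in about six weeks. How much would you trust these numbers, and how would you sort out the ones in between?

I'd trust them as a ranking, but not as exact copy numbers. One versus two copies is only one cycle, and 0.25 cycles of error in each assay can shift a ratio by 20 to 40%. Your unequal efficiencies add bias when DNA inputs differ.

1. Keep the six near one, and drop the five near two if you need space.
2. Recalculate using the measured efficiencies.
3. Re-extract the ten intermediates and the 0.5 plant from young leaves on two tillers. Treat with RNase, match concentrations, and run two dilutions alongside several independent calibrator preps. A shift with dilution suggests inhibitors, while disagreement between tillers suggests chimerism, which could explain the 0.5.
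4. If you need more than six lines, go straight to one digital PCR plate with the new preps, including your six favourites. Ask the facility about probes and restriction digestion to separate tandem copies.
5. Confirm the keepers using about 50 T1 seedlings each. A 3:1 ratio indicates one locus, which can still contain several copies.

If six lines are enough, repeat those and simply save grain from the intermediates. Trimming them to two or three tillers frees bench space without losing the events.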